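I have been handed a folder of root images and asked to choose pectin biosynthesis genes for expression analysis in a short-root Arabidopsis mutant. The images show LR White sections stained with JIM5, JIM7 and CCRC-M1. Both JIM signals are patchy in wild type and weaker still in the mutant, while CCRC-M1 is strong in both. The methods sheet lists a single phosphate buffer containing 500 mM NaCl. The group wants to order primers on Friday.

My gene list would assume that the mutant is short of pectin, so I need to know whether these images can support that. The patchy wild type bothers me. They used a CCRC buffer for everything, and that much salt can make JIM and LM antibodies label faintly or erratically. The apparent difference between genotypes could be staining variation.

Does the strong CCRC-M1 signal help? It tells me only that a mouse antibody works in its customary buffer. The JIMs are rat antibodies, so I could blame their secondary, but nothing stained solely in high salt can separate those explanations.

I will ask for the blocks and prepare 10 mM potassium phosphate, pH 7.2, with either 5.84 g/L NaCl (100 mM) or 29.2 g/L (500 mM). The essential change is to wash the JIM slides and dilute their secondary at 100 mM. A salty secondary solution would expose the bound primary for the whole incubation. I will match the blocking and primary solutions too, as a precaution. CCRC-M1 can stay at 500 mM on separate slides.

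This is a working recipe from one lab's observations, with no proven optimum, so I want my own check. Replicate neighboring sections of both genotypes will get each JIM antibody at each salt level, with the same lots, dilutions, timing and exposure. Both buffers need known positive tissue, plus a no-primary slide to reveal any added background.

Recovery of specific signal at 100 mM would mean redoing the genotype comparison entirely in that buffer and recording the change. A weak positive control in both would send me to the primary and secondary stocks. A bright control beside a persistently weak mutant at 100 mM would indicate few accessible epitopes. Even then, esterification or masking could be responsible, and biosynthesis genes might be the wrong targets. The primers should wait.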